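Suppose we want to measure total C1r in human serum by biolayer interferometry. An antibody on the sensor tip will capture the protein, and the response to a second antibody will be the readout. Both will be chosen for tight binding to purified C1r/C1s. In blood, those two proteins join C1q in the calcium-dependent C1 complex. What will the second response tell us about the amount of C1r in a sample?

Below saturation, write the response as R = b + kfC. Here b is background, k is sensitivity to purified target, C is concentration, and f is detection efficiency in serum relative to buffer. Purified standards give k but say nothing about f, so a small response could mean either small C or small f.

For one C1r nanobody pair in ELISA, f is effectively zero, although each nanobody binds purified C1r/C1s tightly in calcium. Signal appears when serum at 1:100 contains 5 mM EDTA, and EDTA plasma works too. Our antibodies could behave differently, so we need a comparison that holds C fixed.

Run one serum in duplicate with and without 5 mM EDTA. Treat C1r-depleted serum likewise to track b, and a non-saturating amount of purified target to track k. If EDTA raises the serum response, leaves depleted serum near blank and preserves detection of purified target, we adopt it and validate recovery and dilution agreement before calculating C. Otherwise, we keep the original buffer.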